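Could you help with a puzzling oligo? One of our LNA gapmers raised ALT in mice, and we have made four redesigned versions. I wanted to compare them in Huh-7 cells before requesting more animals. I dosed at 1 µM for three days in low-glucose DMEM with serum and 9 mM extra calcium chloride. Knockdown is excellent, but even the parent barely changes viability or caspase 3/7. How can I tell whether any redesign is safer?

Change the sugar first. Low-glucose DMEM still contains about 5.5 mM glucose, enough for Huh-7 cells to live on glycolysis despite damaged mitochondria. Your knockdown proves only delivery. Galactose makes the cells depend on respiration, so injury should become easier to see.

1. Mix 43.55 mL glucose-free DMEM, 5 mL FBS, 0.5 mL of 1 M galactose and 0.45 mL of 1 M CaCl₂. Oligo or vehicle brings this to 50 mL. Make a glucose counterpart too.
2. Titrate the parent, the redesigns and a mouse-tolerated gapmer to 2–3 µM in both media.
3. Measure viability and caspases from day two through day five. Expect cell loss around day three.
4. Subtract blanks, then divide by oligo-free wells with matching sugar and calcium.

Proceed only if untreated galactose cells remain healthy and the parent separates from the tolerated oligo. Favor redesigns that keep their knockdown and resemble the tolerated control in galactose. Few gapmers have been examined this way, so check others with known animal outcomes and confirm your choice in mice.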